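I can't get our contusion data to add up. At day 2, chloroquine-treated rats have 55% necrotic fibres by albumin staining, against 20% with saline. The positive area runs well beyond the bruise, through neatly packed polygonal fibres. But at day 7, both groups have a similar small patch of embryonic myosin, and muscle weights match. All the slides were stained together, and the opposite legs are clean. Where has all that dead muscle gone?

Most of it probably never died. Albumin staining shows that a fibre's membrane was permeable, and fibres can take up albumin, reseal and survive. Neatly packed polygonal fibres beyond the bruise fit that well, since by day 2 necrotic ones should be swollen, rounded or fragmented, with macrophages moving in. The matching embryonic myosin patches and weights suggest that both groups lost a similar amount of muscle.

Chloroquine could plausibly cause this, because it inhibits autophagy and disrupts lysosomes, which help repair membrane tears, though the mechanism is uncertain. Mildly strained fibres around the impact may stay leaky for longer, or degrade the albumin they take up more slowly. The clean opposite legs and shared staining run argue against a staining artefact or the drug damaging muscle by itself.

The quickest test is to cut serial sections from your day 2 blocks for albumin, H&E, CD68 and desmin. Score the core and the outer positive zone separately, blind to treatment. Count positive fibres as leaky if they have normal size and shape, peripheral nuclei and no surrounding infiltrate. Retained desmin also suggests they were alive. Don't use dystrophin to confirm death, because it can move inside leaky fibres and later return to the membrane. Check at high magnification that the albumin is really inside them, too, since oedema between fibres can inflate an automated count. Diffuse cytoplasmic signal favours a leak, while puncta favour accumulation in vesicles.

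The less likely alternative is that the fibres died and chloroquine delayed their clearance and replacement. In that case, your day 7 H&E should still show a large area of dead fibres. If that region has normal-sized fibres with peripheral nuclei, and adjacent sections show dystrophin at the membrane and no albumin inside, they very likely survived.

For now, report the 55% as albumin-positive fibres, and reserve necrosis for those with structural breakdown or invasion. If the existing blocks don't settle it, give Evans blue around the time of injury in a small cohort, then a fixable fluorescent dextran shortly before collection on day 2. Intact fibres containing only the first tracer have leaked and resealed.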